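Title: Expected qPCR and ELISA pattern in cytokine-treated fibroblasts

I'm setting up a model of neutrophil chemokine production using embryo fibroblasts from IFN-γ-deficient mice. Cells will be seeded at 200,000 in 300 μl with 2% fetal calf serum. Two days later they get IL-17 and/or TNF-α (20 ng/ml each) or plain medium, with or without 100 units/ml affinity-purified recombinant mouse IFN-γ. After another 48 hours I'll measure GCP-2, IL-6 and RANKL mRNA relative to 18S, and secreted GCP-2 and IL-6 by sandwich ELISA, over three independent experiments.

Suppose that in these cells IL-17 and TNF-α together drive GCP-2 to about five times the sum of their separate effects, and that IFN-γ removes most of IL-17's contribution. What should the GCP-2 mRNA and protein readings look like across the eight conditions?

Expect one tall peak with IL-17 plus TNF-α, which IFN-γ brings down towards the level of TNF-α alone. Both mRNA and protein should follow this pattern. As an illustration, suppose each cytokine alone raises GCP-2 by one arbitrary unit above background.

| Stimulus | Without IFN-γ | With IFN-γ |
|---|---|---|
| Medium | 0 | About 0 |
| IL-17 | 1 | Slightly above 0 |
| TNF-α | 1 | About 1 |
| Both | 10 | Roughly 2 to 3 |

The combination reaches ten because it is five times the sum of the separate increases. The synergy depends on IL-17, so removing most of its contribution also removes most of the excess, while the TNF-α response remains.

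Fold changes need not match between assays. The qPCR reflects transcript abundance at 48 hours, whereas the ELISA measures protein accumulated over the whole treatment.

You might wonder whether IFN-γ could produce this drop simply by depressing the cells generally. That would need a large loss of cells or synthetic activity, which would also pull down the protein response to TNF-α alone, and you already measure that with and without IFN-γ. Normalising to 18S also largely removes cell number from the mRNA comparison. A preserved TNF-α response beside a collapsed combination response can therefore be read as inhibition of IL-17's contribution.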